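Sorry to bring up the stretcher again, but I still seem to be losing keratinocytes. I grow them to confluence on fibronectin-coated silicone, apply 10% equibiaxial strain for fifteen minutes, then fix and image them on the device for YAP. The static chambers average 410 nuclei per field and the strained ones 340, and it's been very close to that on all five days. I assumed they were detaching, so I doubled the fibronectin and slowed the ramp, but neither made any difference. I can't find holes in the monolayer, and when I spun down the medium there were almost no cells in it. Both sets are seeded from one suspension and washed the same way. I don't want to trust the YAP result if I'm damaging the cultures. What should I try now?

I don't think you're losing cells. A 10% equibiaxial strain lengthens the membrane by 1.1 in both directions, so its area increases 1.21-fold. The same cells spread over that area give 410 / 1.21 = 339 nuclei per field, almost exactly your 340. That also explains the consistency between days, the intact monolayer, the nearly empty medium, and why more fibronectin and a slower ramp changed nothing.

This assumes the membrane is still stretched when you image, as it sounds to be. To confirm it, take one live chamber with Hoechst and image the same patch before, during and after strain. You should find the same nuclei, 10% further apart under strain and back in place on release. If you already image after release, measure the spacing between marks on the membrane to see whether it is staying stretched.

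You can return to your original coating and ramp and get on with the YAP analysis, keeping a few things in mind:

- Use the nuclear to cytoplasmic ratio per cell, with a thin ring around the nucleus for cytoplasm. Stretch flattens cells, so use a confocal plane through the middle of the nucleus if you can.
- Refocus for each chamber and sample the central region, since the membrane can shift in height and strain is less uniform near the edge.
- Keep seeding both sets identically. The extra area per cell is part of the stimulus, and seeding more to match the counts would introduce a real density difference.
- Compare static and strained chambers as pairs within each day, giving five replicates.

If the YAP shift is small, add one-hour and two-hour time points before calling it negative, as fifteen minutes is fairly early. Keep the nuclear counts for the paper, too, because they are good evidence that the monolayer received the strain you intended.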